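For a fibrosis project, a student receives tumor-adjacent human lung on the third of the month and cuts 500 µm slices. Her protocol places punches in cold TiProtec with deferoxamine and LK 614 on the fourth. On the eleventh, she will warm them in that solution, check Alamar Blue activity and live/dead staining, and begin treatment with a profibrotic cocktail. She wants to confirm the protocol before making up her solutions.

**1. Does she need to alter the formulation?**

No, she can use it as written. The iron chelators deferoxamine and LK 614 become a liability when lung slices remain cold for three to four weeks and are then warmed in the storage liquid. Under those conditions, metabolism can end up two to five times lower than it would without them, while live/dead staining looks much the same. Her dates give only seven days of storage. Through about two weeks, metabolic activity and fibrotic responsiveness are preserved similarly with or without chelators. Including them may also keep gene expression nearer to that of fresh tissue, although it is uncertain whether this benefit survives rewarming.

**2. How should she carry out the work?**

She should let the slices recover overnight in culture medium and take an Alamar Blue baseline for the donor. She then distributes 4 mm punches from the same slice at random among her treatment groups. Each goes into 500 µL of TiProtec containing 1% penicillin/streptomycin, freshly supplemented with 100 µM deferoxamine and 20 µM LK 614. The plate stays at 4 °C with no solution changes.

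On the eleventh, she moves it to 37 °C for three hours. She then incubates triplicate punches with Alamar Blue in warm, phenol-red-free DMEM/F-12 for two hours. The percentage of activity remaining is 100 × (stored signal − blank) / (baseline signal − blank). She repeats this calculation separately for any further donors.

**3. How should she interpret her checks?**

She can read them in the ordinary way, with staining describing membrane integrity and Alamar Blue describing metabolic recovery. Some decline from baseline can follow any cold storage and would not by itself implicate the additives. If the punches meet her laboratory's normal criteria, she should start the fibrotic treatment alongside untreated controls stored for the same week.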